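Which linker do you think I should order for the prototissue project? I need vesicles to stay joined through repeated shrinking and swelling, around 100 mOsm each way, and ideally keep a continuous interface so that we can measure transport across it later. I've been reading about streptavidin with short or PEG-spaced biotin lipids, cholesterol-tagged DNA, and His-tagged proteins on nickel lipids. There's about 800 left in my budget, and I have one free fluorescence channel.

I'd order streptavidin with a PEG-spaced biotin lipid, DSPE-PEG2000-biotin. The bond is long-lived, and the wider gap may help trapped water drain so that the contact recovers after shrinkage. Start with 1 mol% and titrate streptavidin over roughly 10 to 100 nM, since excess coats both surfaces and prevents bridging. Use your free channel for the transport cargo, checking contacts with labelled streptavidin in separate samples.

The alternatives suit different needs:

- Short biotin-cap-PE is better if transport requires closely apposed membranes, as with alpha-hemolysin, because a PEG gap lets more cargo escape sideways. Tight contacts hold trapped water longer, though. Both biotin lipids and streptavidin should fit within 800, so I'd get this too.
- Cholesterol-tagged DNA is best for selective pairing or reversible adhesion, but needs double anchors to hold reliably and could consume your budget.
- His-tagged proteins make sense if you want a particular adhesion protein, but the nickel attachment is weaker under repeated loading.

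No linker guarantees a continuous interface through a sudden 100 mOsm step, so ramp over several minutes. Fast shrinkage opens water blisters that push even tightly packed bonds aside intact. Extra biotin makes them smaller and more peripheral, while long spacers can make them larger but able to heal. Healing is uncertain with PEG, so check that any dark holes in the labelled streptavidin close between cycles.

Working near 500 mOsm also keeps volume changes to about 20%. Above all, deflate first and cycle back to the starting osmolarity, because taut vesicles tolerate only a few percent of area stretch before leaking. Check dye retention over several cycles without pores before trusting any transport measurement.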